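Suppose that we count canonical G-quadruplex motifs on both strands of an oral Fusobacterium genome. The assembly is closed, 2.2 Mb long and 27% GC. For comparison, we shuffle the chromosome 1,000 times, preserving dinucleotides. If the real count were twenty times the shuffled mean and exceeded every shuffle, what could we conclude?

Missing sequence is the obvious worry, but the assembly is closed. The subtler problem is that the things compared differ in a second property that feeds the score. Whichever has more of it gets undeserved credit. A wheat leaf's underside can look wetter than its top by infrared reflectance, probably because structure also affects the reading.

Here the second property is patchiness. Chance motifs multiply steeply with guanine content, and shuffling the whole chromosome disperses its G-rich stretches. The expectation falls, so ordinary motifs look exceptional.

We could not yet claim enrichment beyond local composition. In low-GC bacteria, motifs often occupy G-rich patches a kilobase or more long, and even very large excesses can vanish once these are retained. Shuffle within non-overlapping 1-kb windows, preserving dinucleotides, and rejoin the windows in order before scanning. Base the conclusion on about 1,000 such genomes, and repeat with 200-bp windows to check sensitivity.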